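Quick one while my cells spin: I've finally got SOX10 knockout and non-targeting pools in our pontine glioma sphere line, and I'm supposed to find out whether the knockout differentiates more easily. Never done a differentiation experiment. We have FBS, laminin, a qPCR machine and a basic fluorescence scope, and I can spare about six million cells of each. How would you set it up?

I'd run a serum time course, then return the cells to sphere medium to see whether the change sticks.

Coat plates and coverslips with laminin (10 µg/mL, two hours at 37°C). Seed 150,000 cells per six-well well for RNA and replating, and 20,000 per coverslip. Next day, collect day zero and switch to three conditions: complete sphere medium, medium without growth factors, and medium without growth factors plus 10% FBS. Withdrawal alone may reveal a difference that serum swamps. Harvest on days 3, 7 and 14.

Also keep one million cells in an uncoated T25 in DMEM/F-12 with 10% FBS, and count floating spheres at four to five weeks. In H3K27M lines, both pools can flatten and die back before rare resistant cells regrow spheres, so day 14 may miss a difference. Not every line regrows them. Budget three million cells per pool, and expand the rest for two independent repeats.

Feed every two to three days, spinning down and returning any floaters. Harvest them separately, since they may be the cells resisting differentiation, while attached controls can resemble knockouts.

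Run qPCR for GFAP, AQP4, OLIG2, PDGFRA and MKI67 against two reference genes, and stain for GFAP and Ki67. MBP is a direct SOX10 target, so it's a poor differentiation readout here. Check SOX10 at the start and end, because unedited cells can overtake a pool.

On day 14, replate 100 live cells per well in sphere medium, using a dozen low-attachment 96-well wells per condition, and count spheres two weeks later. Earlier marker changes and a greater loss of sphere formation, relative to each pool's untreated cells, would mean the knockout differentiates more easily. So would spheres returning only in control flasks, provided the knockout grows normally in sphere medium.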